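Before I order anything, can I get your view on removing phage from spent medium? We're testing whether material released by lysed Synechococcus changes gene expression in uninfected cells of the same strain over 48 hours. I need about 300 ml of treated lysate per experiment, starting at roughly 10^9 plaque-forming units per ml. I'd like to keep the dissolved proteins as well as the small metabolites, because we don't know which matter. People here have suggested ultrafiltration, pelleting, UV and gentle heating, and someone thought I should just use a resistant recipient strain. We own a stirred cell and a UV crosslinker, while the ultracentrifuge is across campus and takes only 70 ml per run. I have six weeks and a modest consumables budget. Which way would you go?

I'd use your stirred cell with a 300 kDa polyethersulfone membrane, which should retain phage while passing metabolites and many proteins. Heat and UV damage the molecules you want, pelleting needs five runs and leaves residual phage, and a resistant recipient changes the biology.

Spin out debris, filter at 0.22 µm, then ultrafilter cold at about 0.5 bar. Rinse the membranes thoroughly first, since preservatives such as glycerol could affect expression. Plan on two passes, with a fresh membrane and decontaminated cell for the second, because even a million-fold reduction leaves 1,000 phage per ml to multiply in your recipients.

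Spend the first two weeks on a pilot. Measure protein before and after, run plaque assays, and incubate a full experimental dose with susceptible cells for at least a week to catch rare survivors. If phage persist, drop to 100 kDa and accept losing more large proteins. If protein loss is the bigger problem, try ultracentrifugation followed by the lowest UV dose that eliminates infectivity.

Process uninfected culture supernatant and fresh medium identically as controls, ideally with mechanically lysed cells too. Keep the retentate, since vesicles and large complexes stay with the phage and could explain a negative result.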